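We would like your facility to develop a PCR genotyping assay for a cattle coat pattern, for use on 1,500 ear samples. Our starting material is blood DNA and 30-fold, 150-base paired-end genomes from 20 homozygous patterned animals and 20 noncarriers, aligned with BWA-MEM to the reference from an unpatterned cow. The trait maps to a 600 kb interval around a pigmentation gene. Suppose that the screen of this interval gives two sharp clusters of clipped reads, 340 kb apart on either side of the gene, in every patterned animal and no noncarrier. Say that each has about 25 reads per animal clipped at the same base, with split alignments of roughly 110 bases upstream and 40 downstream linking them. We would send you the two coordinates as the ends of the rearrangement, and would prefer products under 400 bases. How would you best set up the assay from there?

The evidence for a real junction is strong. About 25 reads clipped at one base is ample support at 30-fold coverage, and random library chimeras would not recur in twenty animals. What lies on the far side of that junction is less secure, because its placement rests on only 40 bases. Could those bases come from DNA that the unpatterned reference lacks? Cattle genomes are rich in repeats, and if extra sequence at the upstream site began with one, the aligner could assign it to a similar copy 340 kb away. Clipping would recur exactly where the similarity ended, and only carriers would supply such reads. Two sharp, linked, perfectly associated clusters could therefore appear with the downstream site intact. Primers designed to join the coordinates would then give no variant product, and heterozygotes would be called noncarriers.

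The rearrangement may be real, but the facility should treat both coordinates as candidates. It should first amplify across each site separately from the blood DNA of patterned homozygotes and noncarriers, using long-range PCR from unique flanks, and sequence the products with long reads. Remapping the existing genomes to the recovered allele should remove both clusters if it explains them. Products under 400 bases can then be designed for the verified variant junction and the normal allele, and checked on known genotypes, including heterozygotes, before the 1,500 ear samples are run.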